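This method is for culturing bacteria and yeast from surgically removed kidney stones. With frozen and thawed stones from antibiotic-treated patients, grinding by hand for 15 seconds misses about a quarter of those that culture positive after bead beating. The misses include Gram-negative bacteria, Gram-positive bacteria and yeast. Beating rarely misses a stone that grinding detects, although it can miss a species in a mixed culture.

Some misses probably arise because counts lie near the detection limit. When 10 µL is plated, one colony represents 100 colony-forming units (CFU) per mL, and some positive stones give only a few colonies. That does not explain every miss, since grinding can also return nothing from a stone that yields tens of thousands of CFU/mL after beating. Beating may free organisms that grinding leaves trapped, or part of the gap may reflect differences between the fragments cultured, such as their mass.

Place the thawed fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline, and beat it once for 15 seconds. The nominal speed is 8,000 rpm on a Bead Ruptor 24, but confirm the setting and unit, as that instrument is normally set in m/s.

One way to culture the homogenate is to chill it on ice for 10 minutes, pulse spin it, and plate 10 µL of supernatant each on 5% blood agar and MacConkey agar. Incubate at 37°C in 5% carbon dioxide for 48–72 hours, and identify even sparse growth. Multiply colonies by 100 to obtain CFU per mL of supernatant. Carry a buffer-only blank through every step, and trace the contamination first if it grows. A matching urine culture supports an isolate, but a mismatch does not establish contamination.

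The advantage holds for aerobic culture of stones stored at −80°C in glycerol buffer, with brief grinding as the alternative. For fresh stones, use beating anyway if you have the instrument. If you already grind to a uniform consistency or need anaerobes, check before buying equipment or replacing a validated workflow. Compare colony counts and positivity from randomized, mass-matched portions in equal buffer volumes, with blanks, across several dozen stones. Thorough grinding is a sound choice where it recovers as much as beating.

By default, bead beat each stone once for 15 seconds, and do not rely on a negative culture from brief grinding.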